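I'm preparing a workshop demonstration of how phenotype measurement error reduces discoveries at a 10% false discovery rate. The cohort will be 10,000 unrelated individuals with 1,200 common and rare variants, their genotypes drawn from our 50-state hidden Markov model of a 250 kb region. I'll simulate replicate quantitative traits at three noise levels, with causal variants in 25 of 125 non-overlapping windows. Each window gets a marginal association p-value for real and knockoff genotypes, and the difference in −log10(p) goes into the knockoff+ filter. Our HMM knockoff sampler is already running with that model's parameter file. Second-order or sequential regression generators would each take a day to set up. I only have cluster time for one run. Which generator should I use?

The genotypes will come from a known hidden Markov model, and the running sampler uses that model's own parameters. My usual concern with HMM knockoffs is that a fitted model misrepresents real genotypes, especially rare variants. Here there is no such mismatch, so the knockoffs should be exchangeable with the originals by construction.

Would far fewer or far more than 50 states change that? It would alter the realism of the cohort, but the sampler would still match it. Likewise, a much smaller sample would leave rare variants with few carriers and little power, without breaking validity. Second-order knockoffs match only means and covariances, and sequential regression would approximate a distribution already known exactly.

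Marginal p-values give me brief pause, because null windows can tag causal neighbours. Their knockoffs should tag those neighbours equally well, however, leaving the sign of the difference symmetric when both receive the same test. Tight linkage across windows averaging 2 kb could cost power by making knockoffs resemble the originals. That difficulty comes largely from the region itself, and I see no assurance that another generator would ease it while preserving error control.

The setting most likely to spoil the demonstration is the noise range. At a 10% target, knockoff+ needs at least ten selections before it can report anything. With 25 causal windows there is room for a decline, but I expect discoveries to plateau when noise is very low and collapse towards zero once fewer than ten windows stand out. Three levels at either extreme would look alike with any generator. Averaging over replicates should soften that drop into a readable trend.

I would use the existing HMM sampler. My one precaution would be a quick calculation of expected association strengths from the effect sizes and allele frequencies, so that most causal windows are strong at the lowest noise and borderline at the highest. I am very sure of the generator choice, and less sure how evenly the three discovery counts will be spaced.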